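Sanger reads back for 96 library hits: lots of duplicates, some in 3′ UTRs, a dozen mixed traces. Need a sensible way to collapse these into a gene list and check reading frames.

Collapse by gene, but keep each clone's fusion junction, since independent junctions are better evidence than repeated copies of one clone.

Quality-trim the reads at about Q20, locate the vector and adaptor boundary, and record its frame relative to the activation domain before removing it. Run BLASTn against your organism's RefSeq or Ensembl transcripts, then try the genome for anything unmatched. Make one row per clone with gene ID, strand, start position and frame. Group by gene, counting total clones and distinct starts.

For frame, translate from the activation domain through the junction and confirm that the product runs into the annotated protein without a stop. BLASTx alone will mislead you because it searches all six frames. Check the chromatogram before rejecting anything over a single base.

Set aside antisense inserts and those lying wholly in the 3′ UTR, which usually encode irrelevant peptides. First confirm that those reads came from the activation domain end, since a reverse read often shows only UTR. Keep recurrent out-of-frame coding hits on a reserve list, as yeast can frameshift.

Mixed traces that start clean and split at the insert usually mean multiple prey plasmids. Rescue these into E. coli and sequence three or four colonies each. Finally, rank genes by independent in-frame clones and retest one per gene against your bait and empty vector.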